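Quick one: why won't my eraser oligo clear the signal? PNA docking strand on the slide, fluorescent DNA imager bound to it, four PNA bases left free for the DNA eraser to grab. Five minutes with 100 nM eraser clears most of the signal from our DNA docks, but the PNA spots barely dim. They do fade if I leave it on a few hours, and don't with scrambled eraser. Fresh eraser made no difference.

Your four-base toehold is most likely too short for PNA. Slow, sequence-specific fading says the eraser works, but displacement on PNA is far slower than on DNA, probably because it must break strong PNA/DNA pairs, so it usually falls off before removing the imager.

For now, try 2 to 5 µM eraser for 10 to 15 minutes, with a scrambled control. Try 30 to 37°C too if the sample allows, though warmth also weakens toehold binding.

The better fix is a ten-base PNA toehold, since speed keeps rising past the six bases that suffice for DNA. Lengthen the dock, or shorten the imager by up to six bases, provided it still survives your washes. The eraser must cover the whole toehold. Even then, 100 nM may take over five minutes, so time it on your slides.

Alternatively, put an eight- to ten-base DNA overhang on the imager and use an eraser complementary to the whole imager. That needs no new PNA and leaves the dock free for reuse, though it still has to break the same pairs.

If even that is slow, use a disulfide-linked dye and cleave it with TCEP.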